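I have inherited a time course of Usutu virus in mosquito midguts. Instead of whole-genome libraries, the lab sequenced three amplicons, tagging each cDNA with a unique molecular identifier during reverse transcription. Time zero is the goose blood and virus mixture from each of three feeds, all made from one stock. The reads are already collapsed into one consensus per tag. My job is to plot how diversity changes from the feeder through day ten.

The whole curve hangs on time zero. Tags remove most PCR and sequencing errors, but an oxidized guanine miscopied during reverse transcription appears in every read of its family. If blood damaged this RNA, I could get convincing G>U calls and a false early fall in diversity, although nothing was sheared.

I will first match the number of tag families across samples and tabulate all twelve substitutions in genome orientation, leaving G>U and C>A apart. For each X>Y, I need the Y count at consensus X sites divided by total family depth there. Then I can put the three meals beside the co-sequenced midguts. Rare, scattered G>U enriched only in meals would suggest damage, while an excess everywhere would point to shared processing.

For an affected meal, I will substitute an unaffected one or the sequenced stock. Failing that, I will exclude G>U in the affected frequency range from all samples and plot both versions. Oxidation is an inference from little evidence, so comparable spectra will mean no correction.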